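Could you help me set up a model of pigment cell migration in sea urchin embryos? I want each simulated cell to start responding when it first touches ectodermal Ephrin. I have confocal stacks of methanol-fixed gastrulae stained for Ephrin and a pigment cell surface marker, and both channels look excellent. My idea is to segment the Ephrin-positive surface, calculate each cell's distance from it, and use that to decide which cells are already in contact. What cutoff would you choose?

Fix new embryos before choosing a cutoff. Most Ephrin sits on cytonemes, fine projections reaching up to 15 µm into the blastocoel. Methanol and ordinary formaldehyde lose them while leaving handsome ectodermal staining, so cells touching Ephrin could be scored as distant.

Remove the seawater and fix for 20 minutes in PEM fixative, starting with 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. These amounts need testing, so confirm with phalloidin that projections survive, and check your pigment marker. Then measure distances to the nearest Ephrin signal, threads included.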